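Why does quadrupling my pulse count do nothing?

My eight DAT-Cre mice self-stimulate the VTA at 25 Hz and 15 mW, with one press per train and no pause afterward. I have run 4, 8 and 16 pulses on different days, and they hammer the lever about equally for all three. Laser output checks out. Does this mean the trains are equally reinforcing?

Not necessarily. Your mice may already be pressing flat out for four pulses. Make presses ineffective until 1 s after each train finishes, keep recording them, and compare again. Longer trains should bridge that pause better.

Experience is mixed across labs, so check 0, 1, 3 and 10 s on your rig. Mice can largely give up by 3 s, while rats can persevere at 20 s. A pilot at 5–10 presses per reward is also worthwhile. That can separate frequencies in rats, but it is unproven for pulse counts at a fixed frequency, and steeper demands can wipe out pressing.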